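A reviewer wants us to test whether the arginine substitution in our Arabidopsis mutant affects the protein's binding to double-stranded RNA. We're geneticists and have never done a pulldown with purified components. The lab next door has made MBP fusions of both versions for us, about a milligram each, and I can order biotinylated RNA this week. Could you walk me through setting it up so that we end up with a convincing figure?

I'd immobilize biotinylated dsRNA on magnetic streptavidin beads and compare both proteins across a concentration series, because a single saturating dose can hide a real difference. A milligram each is plenty.

1. Order complementary RNAs of about 30 to 40 nucleotides, with a 5′ biotin on one strand, plus an unlabeled version of that strand. Use the natural substrate's length and ends if known. Ask your neighbors for MBP alone.

2. Run both fusions on a Coomassie gel to match the amounts of full-length protein. Check A260/A280, since values well above 0.7 suggest bacterial nucleic acid, which a high-salt wash or heparin column can remove.

3. Using RNase-free reagents, anneal 10 µM biotinylated strand with 12 µM complement in 10 mM Tris pH 7.5 and 100 mM KCl. Heat to 90°C for two minutes, cool slowly and confirm the duplex on a native gel.

4. Make binding buffer with 20 mM HEPES pH 7.5, 150 mM KCl, 2 mM magnesium chloride, 1 mM DTT, 0.05% Tween 20 and 0.1 mg/mL BSA. Omit magnesium if your protein is a nuclease.

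5. For each reaction, incubate 20 pmol duplex with 20 µL washed beads for 20 minutes, then wash twice.

6. Add protein at 10, 30, 100 and 300 nM in 200 µL, saving an input sample. Rotate for an hour at 4°C.

7. Wash quickly three times, moving to a fresh tube for the last wash to reduce background. Boil in SDS sample buffer and blot with anti-MBP.

Show inputs and both titrations on one blot, with MBP alone and beads without RNA at the highest dose. Add competition with 20-fold excess unlabeled dsRNA versus ssRNA to test specificity, and plot bound signal relative to input from three independent experiments.

If the arginine makes one peripheral backbone contact among many, the bands may look alike despite a strong plant phenotype. The remaining contacts can hold on, and 100 nM duplex can capture both versions if their Kd values are well below that. This varies between proteins, so check similar bands by titrating protein against trace RNA in a gel shift before claiming equal affinity.

Pilot with wild type first, lowering the salt if nothing binds and raising it if empty beads bind. If the complex won't survive washing, or the reviewer wants a Kd, use a gel shift with the same RNA.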